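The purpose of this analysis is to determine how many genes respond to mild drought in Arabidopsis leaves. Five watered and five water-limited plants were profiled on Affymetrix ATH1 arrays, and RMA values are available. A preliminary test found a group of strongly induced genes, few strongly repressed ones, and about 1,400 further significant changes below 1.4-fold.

Strong induction with little repression raises the risk of intensity-dependent skew after RMA, which could produce most of the modest hits. We will therefore first plot log2 group differences against average intensity. If the trend departs from zero, we will select 5,000 probe sets by discarding those with the highest rank variance across all arrays over four rounds, re-ranking between rounds. Using only this set, we will fit lowess curves to each array's deviations from a trimmed-mean reference against intensity. Responsive genes will be counted after subtracting these curves from all values and retesting.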